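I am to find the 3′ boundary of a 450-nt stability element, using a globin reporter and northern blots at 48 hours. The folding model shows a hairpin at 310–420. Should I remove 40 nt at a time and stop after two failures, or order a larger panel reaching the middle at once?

The economical route could stop with a structure half dismantled. Material left on a molecule can hide what the rest can do. I recall that nearly complete AMFR, a membrane ligase, hardly labels partners when fused to a tagging enzyme, while small fragments succeed, possibly through better access.

My first endpoints, 410 and 370, both leave hairpin fragments that might misfold the core. Two failures could be one artefact repeated, and I would make the element too long.

I'll order the panel, because those failures wouldn't prove the hairpin necessary. It will include ends at 305, 298 and 290, clear of the hairpin, and one lacking the next domain. The shortest construct that works reproducibly sets my provisional boundary, even with dead ones above it.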